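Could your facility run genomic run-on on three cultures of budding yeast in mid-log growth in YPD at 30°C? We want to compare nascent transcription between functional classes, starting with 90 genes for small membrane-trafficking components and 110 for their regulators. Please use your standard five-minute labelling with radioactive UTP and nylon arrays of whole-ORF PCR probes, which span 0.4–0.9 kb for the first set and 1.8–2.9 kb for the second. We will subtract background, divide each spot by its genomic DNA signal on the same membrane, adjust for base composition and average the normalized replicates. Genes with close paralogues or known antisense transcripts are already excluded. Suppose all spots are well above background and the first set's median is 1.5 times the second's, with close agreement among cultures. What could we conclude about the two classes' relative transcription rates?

Strong spots and close agreement among three cultures would make noise an unlikely explanation for the difference. Your exclusions remove the main sources of cross-hybridization and opposite-strand signal, and the composition adjustment handles unequal incorporation of labelled U. Dividing by genomic DNA corrects for how much hybridizable probe each spot offers, including the advantage of a longer probe. What remains is roughly the run-on signal per unit length, averaged over each ORF.

That average compares transcription rates fairly only if a given rate produces the same signal per base in short and long genes. Your two sets do not overlap in length at all, so any failure of that assumption will look like a functional difference. Polymerases need not be evenly distributed, and in yeast they tend to be denser towards the start of a gene. They also travel during labelling, carrying signal across the probe's boundaries. Such end effects involve much of a 600-base ORF but little of a 2,400-base one. Genomic DNA covers the probe evenly, so dividing by it cannot remove them.

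Could this be large enough to matter? Suppose, for illustration, that all your genes are transcribed at the same rate, but the first 300 bases give three times as much signal per base as the rest. A 600-base gene would average 2 units and a 2,400-base gene 1.25 units. That is a ratio of 1.6 with no difference in rate, and it would repeat in every culture. I do not know the true size of the bias on these membranes, but it could plausibly account for your whole result.

We can run the cultures, but that result alone would establish only a higher normalized signal in the short-gene set. To compare rates, I would hybridize the labelled RNA to probes of equal length, placed at the same distance from the transcription start in both classes. A difference that persisted there would support higher transcription of the trafficking components, provided that elongation speeds are similar.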